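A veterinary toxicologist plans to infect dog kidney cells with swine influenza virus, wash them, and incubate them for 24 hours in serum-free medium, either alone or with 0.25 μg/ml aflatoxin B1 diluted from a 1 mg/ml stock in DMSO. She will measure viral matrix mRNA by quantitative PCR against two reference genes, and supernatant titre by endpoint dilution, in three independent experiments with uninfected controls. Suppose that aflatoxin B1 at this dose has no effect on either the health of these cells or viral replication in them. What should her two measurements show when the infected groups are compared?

Let's start with what differs between the infected groups: one receives aflatoxin and a little DMSO, and the other receives neither. Could the solvent alter replication? Going from 1 mg/ml to 0.25 μg/ml is a 4,000-fold dilution, so we have 0.025% DMSO. Effects on cultured cells and virus yield generally become a concern at roughly 0.5 to 1%, some twenty to forty times higher. Matching the solvent would be tidy, but its absence is unlikely to create a measurable difference.

Next we ask whether these materials have the properties the methods rely on. Dog kidney cells, presumably MDCK, are the standard host for influenza assays, support swine strains and tolerate a day without serum. Repeated rounds of infection usually depend on added trypsin, which isn't mentioned. Leaving it out of the incubation would limit spread equally in both groups, so it would not separate them.

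We should also consider aflatoxin travelling with the supernatant into the endpoint assay, which assumes that cell damage comes from virus. The starting dose is harmless by our premise, and serial dilution lowers it much further, so it should not shift the endpoint.

We therefore expect the infected groups to match within experimental scatter. Normalised matrix mRNA should give a treated-to-untreated ratio near one, and titres should agree within the assay's usual variation, roughly 0.3 to 0.5 log10, with no consistent direction. Uninfected controls should show no specific matrix signal or infectious virus.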